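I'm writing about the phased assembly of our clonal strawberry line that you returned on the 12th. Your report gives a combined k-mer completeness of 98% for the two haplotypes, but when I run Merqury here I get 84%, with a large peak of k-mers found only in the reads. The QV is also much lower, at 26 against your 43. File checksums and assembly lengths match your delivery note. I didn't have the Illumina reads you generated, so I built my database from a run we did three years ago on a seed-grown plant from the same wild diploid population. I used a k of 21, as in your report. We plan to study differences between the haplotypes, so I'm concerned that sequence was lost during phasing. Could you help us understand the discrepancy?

The discrepancy most likely arises because your reads come from a different plant, and it does not by itself indicate sequence loss. Merqury assumes that the reads and assembly share a genotype. A seed-grown plant carries alleles your clone lacks, which appear as read-only k-mers and lower completeness. Your clone's own alleles are in turn counted as errors, lowering the QV. A QV of 26 corresponds to about one difference per 400 bases, which is plausible within a wild population. Loss during phasing would reduce completeness but leave QV largely unchanged.

I suggest the following checks, in this order:

1. Rerun Merqury with the Illumina reads we generated, which we will send you. Use k=21 and supply both haplotype FASTAs in one run, reading the "both" row of the completeness file. You should get close to 98% and QV 43. If not, please send us your command, version and spectra plots.
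2. To test for loss directly, use that same database on the assembly from before phasing, including its alternate contigs, which we can also supply. Combined completeness should be about the same before and after. A clear drop would call for us to trace and restore the missing sequence.
3. If you want to confirm the older plant's identity, map its reads to one haplotype. Many well-covered homozygous differences at sites where our two haplotypes agree would show a different genotype. Contamination could add to the read-only peak, and a Kraken2 screen would check that.

For independent validation, about 30 to 40× PCR-free Illumina data from your clone would be ideal, particularly as reads used for polishing give a somewhat optimistic QV.

Once the first two checks agree, you can go ahead with the haplotype comparison. Completeness does not measure phasing accuracy, so confirm important differences, especially large insertions and deletions, against long reads spanning them.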